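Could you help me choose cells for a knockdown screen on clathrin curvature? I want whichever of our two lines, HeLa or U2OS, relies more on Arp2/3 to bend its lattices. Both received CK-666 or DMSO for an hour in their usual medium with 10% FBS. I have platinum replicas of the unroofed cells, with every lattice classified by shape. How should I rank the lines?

Hold off on ranking. Plenty of branched actin survives CK-666 in 2–10% serum, so a weak response could mean either little reliance on Arp2/3 or poor inhibition.

Reopen your images and score the fraction of lattices touching branched actin. Controls should have networks, and most treated lattices should have none. Ignore unbranched filaments, which persist. If branches remain common, repeat both lines as follows.

1. Keep attached cells in DMEM with 0.1% FBS for about 18 hours.
2. Give 200 µM CK-666 for 4 hours in L-15 with 0.1% FBS, at 37°C without added CO₂.
3. Run 0.2% DMSO controls through identical media, and keep a reference group in 10% FBS.
4. Unroof in ice-cold buffer with phalloidin and fix immediately. Warm, drug-free medium with serum restores branches within 30 seconds.
5. Score branches again before classifying shapes.

Rank each line by its rise in flat lattices over its own starved control, because starvation alone raises their frequency somewhat. If either line still has widespread branches, the ranking remains unresolved.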